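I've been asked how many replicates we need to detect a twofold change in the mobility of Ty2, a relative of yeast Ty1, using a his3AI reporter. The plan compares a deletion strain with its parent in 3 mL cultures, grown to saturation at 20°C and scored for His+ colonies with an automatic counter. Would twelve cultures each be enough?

I notice that marked cells must hold their own through the whole growth curve. Any that reproduce slowly will be undercounted in every replicate. Bacteria that log protein binding as mutations can similarly lose signal with longer culture, probably because edited cells are outgrown.

With Ty1, His+ frequency falls during regrowth, probably from a fitness cost, and early stationary rates can look sixfold lower. For Ty2 that's only a suspicion, but unequal losses could create or hide our twofold difference.

Before choosing a number, I'll pilot both strains at exponential and stationary harvests, which should expose any such bias. I'll size the experiment from the scatter among mid-exponential cultures, all grown from 5,000 cells/mL through about eleven doublings and plated without outgrowth.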